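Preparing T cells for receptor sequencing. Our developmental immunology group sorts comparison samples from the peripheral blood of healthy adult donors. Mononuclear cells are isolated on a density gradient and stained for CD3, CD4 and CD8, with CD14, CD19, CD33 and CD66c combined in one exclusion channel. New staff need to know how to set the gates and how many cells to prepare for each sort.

Pooling CD66c and CD33 is hazardous when the targets are second-trimester fetal liver CD34+ cells, many of which carry these antigens. This procedure collects mature T cells from adult blood, where both antibodies distinguish myeloid cells from resting T cells. Use the combined channel as normal.

1. Block Fc receptors, then add titrated antibodies and a viability dye. Blocking reduces unwanted binding to monocytes.
2. Run single-stain controls and a control lacking the pooled antibodies, so that spillover is corrected and background is visible.
3. Gate live singlet lymphocytes, because dead cells and aggregates give misleading signals.
4. Keep exclusion-negative CD3+ events and divide them by CD4 and CD8. This removes monocytes, B cells and residual granulocytes with a single detector.
5. Prepare a cell number equal to the required yield divided by the product of viability, recovery and the rarer subset's frequency among live cells, since that subset limits the sort.
6. Rerun a little of each sorted fraction to confirm purity before committing it to sequencing.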